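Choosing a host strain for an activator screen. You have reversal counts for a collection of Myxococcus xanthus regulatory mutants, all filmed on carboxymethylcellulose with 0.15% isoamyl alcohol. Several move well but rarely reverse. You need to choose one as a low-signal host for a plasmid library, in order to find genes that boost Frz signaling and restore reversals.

Most people would pick the strain with the fewest reversals. However, a mutant lacking a brake can also stop reversing at this dose, probably through excess signal, and screening in it could recover inhibitors instead of activators.

First titrate each candidate from zero through the wild-type plateau, beside wild type and a kinase null. Set aside any that exceed wild type at low doses and then collapse. Next delete the amplifier gene frzZ and retest at high dose. Restored reversals indicate too much signal. Choose a host that stays low throughout and shows no rescue.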